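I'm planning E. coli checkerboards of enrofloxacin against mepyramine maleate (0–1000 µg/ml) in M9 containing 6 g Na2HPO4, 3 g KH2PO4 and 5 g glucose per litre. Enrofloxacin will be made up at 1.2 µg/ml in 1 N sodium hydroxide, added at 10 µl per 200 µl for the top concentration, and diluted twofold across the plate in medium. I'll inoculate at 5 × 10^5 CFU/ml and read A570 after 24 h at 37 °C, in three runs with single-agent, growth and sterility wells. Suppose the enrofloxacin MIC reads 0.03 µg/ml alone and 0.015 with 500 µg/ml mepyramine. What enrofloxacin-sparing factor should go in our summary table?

The ratio is two, but the solvent is being titrated along with the drug. Your top well contains 0.06 µg/ml enrofloxacin and 50 mM NaOH, so the 0.03 well receives 25 mM and the 0.015 well 12.5 mM.

Your KH2PO4 can neutralise only about 22 mM. Allowing for the usual ammonium chloride in M9, I roughly estimate a starting pH above 10 in the top well, 8.5–9 at 0.03, and 7.6 at 0.015. The apparent MIC therefore falls just where the phosphate buffer runs out and alkali itself can restrict growth. Acid from glucose cannot rescue cells that never start growing.

Mepyramine is also a weak base, so even the smaller pH rise increases its uncharged, membrane-permeant fraction severalfold. The one-well shift could thus reflect alkali enhancing mepyramine. Your mepyramine-only and growth wells lack NaOH and would miss this, and all three runs would reproduce it.

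I wouldn't enter a sparing factor from this design, because the apparent twofold cannot be attributed to an interaction with enrofloxacin. Make a concentrated stock, say 1 mg/ml in minimal dilute NaOH, and dilute it in M9. Confirm equal pH across the plate, include a matched vehicle series with and without mepyramine, and report the ratio from that checkerboard.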